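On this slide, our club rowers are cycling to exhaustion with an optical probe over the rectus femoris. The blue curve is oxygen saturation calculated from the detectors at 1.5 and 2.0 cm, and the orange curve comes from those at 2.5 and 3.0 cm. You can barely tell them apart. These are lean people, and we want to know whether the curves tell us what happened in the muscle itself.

Think about what the light crosses. Pigment takes roughly the same fraction at every distance. That moves the intercept of log amplitude against distance, and we use the slope, so it hardly matters. Fat has depth, and both pairs sample it. At rest its saturation resembles muscle's, but under load it changes less. Blue and orange can therefore both be too shallow.

What we need most is another measurement, the fat thickness beneath each rower's probe. Put that on the horizontal axis. On the vertical axis, put saturation during light pedaling minus saturation at exhaustion. Fit a line for each pair and give its slope with a confidence interval. If it runs downhill, the falls are probably attenuated, although you must ask whether sex or fitness produced the pattern. If it is level, our rowers may simply be too alike.

Then look at total hemoglobin, oxygenated plus deoxygenated. Take long minus short, divide by short, and multiply by 100. A positive answer suggests hemoglobin-rich muscle beneath fat, however well the saturations match.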